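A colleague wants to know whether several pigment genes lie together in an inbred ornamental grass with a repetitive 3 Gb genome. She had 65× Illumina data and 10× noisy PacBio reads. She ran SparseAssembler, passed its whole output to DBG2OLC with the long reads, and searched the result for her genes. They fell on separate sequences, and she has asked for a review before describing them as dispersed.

That conclusion is premature, because the breaks may come from her input. DBG2OLC overlaps long reads through shared contigs, and she included collapsed repeats, likely errors and uninformative scraps.

She should plot contig depth against length, find the band occupied by long contigs, and retain only those above about 300 bp and initially within 0.5 to 1.5 times its central depth. Losing most contigs is acceptable, since long reads can restore the sequence. The assembly may even become longer and less fragmented.

She should then rerun with reads of at least 1 kb and `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1 LD 0`. Support for filtering is limited, so she needs an unfiltered run with identical settings, comparing N50 and total length together. After consensus with the matching contigs and short-read polishing, she should check BUSCO and mapped pairs.

Only then should she locate the genes again, confirming any joins with long reads. Genes near the ends of separate contigs could still be neighbours.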